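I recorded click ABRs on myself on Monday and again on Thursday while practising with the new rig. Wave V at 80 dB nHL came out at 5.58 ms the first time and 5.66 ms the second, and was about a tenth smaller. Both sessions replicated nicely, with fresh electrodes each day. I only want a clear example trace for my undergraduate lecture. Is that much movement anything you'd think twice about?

No, that's ordinary test-retest variation. Wave V commonly moves by 0.1 to 0.2 ms between sessions, so 0.08 ms is unremarkable, and both latencies are typical for 80 dB nHL. Amplitude varies more than latency, and fresh electrode placement or slightly different background noise easily accounts for a tenth.

Use whichever day shows waves I, III and V most clearly, and overlay its two replicates so the students can see how you know the response is real. Label the peaks, add time and voltage scales, and say which way is positive, and the slide is ready.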